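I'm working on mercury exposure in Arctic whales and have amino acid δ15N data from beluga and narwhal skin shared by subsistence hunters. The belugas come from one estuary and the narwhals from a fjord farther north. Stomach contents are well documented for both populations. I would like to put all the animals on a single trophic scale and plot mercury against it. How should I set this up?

Your single scale would span two species from two places, and amino acid estimates can put species in the wrong order. A pooled mercury slope could reflect that error, so analyse each population's skin separately.

Skip the customary glutamic acid–phenylalanine calculation, which overstates enrichment per step in whales and so reads low. The better candidate uses proline: TP = 1 + (Pro − Phe − 3.1)/4.5.

It gives believable values in Norwegian killer whale skin, but agreement differs between labs, and thin evidence suggests belugas can read over a level too high. Test each species before plotting anything. Weight prey trophic positions by their share of the diet, add one, and compare. Wherever the formula is well off, leave it out of your mercury model. Even where it passes, allow about 1.5 levels of absolute uncertainty.

To explore smaller dietary contrasts, don't count on threonine. Cluster raw δ15N for Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser (Euclidean distance, complete linkage), interpret the groups using individuals of known diet, and compare mercury among them.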